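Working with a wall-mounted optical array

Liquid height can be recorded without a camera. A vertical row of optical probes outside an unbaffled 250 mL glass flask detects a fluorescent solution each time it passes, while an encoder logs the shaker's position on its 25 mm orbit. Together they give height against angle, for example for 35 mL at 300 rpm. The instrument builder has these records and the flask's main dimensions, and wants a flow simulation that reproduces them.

However the heights are recorded, the most consequential modelling choice is the join between base and cone. A cone set on a quarter torus leaves a kink. Its offset of under a millimetre looks harmless in a volume or paraboloid estimate, yet the computed crest and tail can sink by up to about 15 mm. Sound probes might then be blamed. Agreement with an inviscid model of the same shape offers no protection.

1. Build a tangent wall. Obtain the largest inner radius R, corner radius r and cone angle α from vertical. Let the arc turn through 90° + α, so that the cone begins at height r(1 + sin α) and radius R − r(1 − cos α).
2. Drive a volume-of-fluid calculation with a rotating horizontal acceleration (2πn)²d₀/2, where n is in revolutions per second and d₀ is the orbit diameter. Choose k-ω SST and wall cells near 140 µm, because a laminar model can seriously underpredict power.
3. Extract the height of liquid fraction 0.5 at offsets of 0.05 to 1 mm from the wall. An almost level trace is film, so go inward until the bulk shape stops changing. Refer both simulated and encoder angles to the centrifugal force.
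4. Examine the front, peak and tail in turn. The peak should agree or be up to 3 mm low, and viscous liquids may show a front about 15° late. The tail blends into film and is least certain, but if it is low and has a step at junction height, return to the geometry. Contact angle, surface tension and the unresolved water film have little influence.
5. Compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Use SI units, with d = 2R, fill volume V, density ρ, viscosity η and Re = ρnd²/η.

For this flask and orbit, the procedure applies to 15–40 mL, 150–450 rpm and about 1–17 mPa·s. It is unvalidated for baffles, non-wetting walls, shear-thinning liquids and out-of-phase motion. Little is known about how the kink error varies, so run both walls if you need its size.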